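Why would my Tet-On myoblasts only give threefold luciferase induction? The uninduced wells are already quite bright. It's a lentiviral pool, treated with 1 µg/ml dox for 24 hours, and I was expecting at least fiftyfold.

Your problem is most likely high background, since bright uninduced wells leave little room for induction. In a lentiviral pool, this usually comes from multiple copies and integrations near active enhancers. Your dox dose and timing should be ample.

These are the causes I'd consider, in order:

1. The pool is leaky. A minority of cells can supply most of the background, and harsh selection enriches for high copy number. Retransduce at an MOI of about 0.3 or lower and use the lowest effective antibiotic dose.
2. The serum contains tetracyclines. Grow the cells in tetracycline-tested serum for three to five days before assaying, and remember the horse serum if you differentiate them.
3. The vector has high basal activity. The original TRE is leakier than TRE-Tight or TRE3G, and excess rtTA or a nearby constitutive promoter adds to this. Switch to TRE3G with Tet-On 3G, ideally on separate vectors so you can titrate each.
4. The readout is compressing the difference. Strong signals can saturate the detector or spill into neighbouring wells. Read a tenfold and hundredfold lysate dilution in an opaque white plate, with gaps between induced and uninduced wells.

Check the dilutions first, since that takes minutes. Then run one plate comparing your current and tested serum, each with 0, 10, 100 and 1,000 ng/ml fresh dox, including untransduced cells and normalising to protein. If the baseline falls in tested serum, you have your fix. If it stays high, suspect the pool or vector. With a two-vector system, reporter-only cells will show whether the leak needs rtTA. If induced counts are also lower than expected, check rtTA expression, as CMV promoters can be silenced in myoblasts.

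The dependable fallback is to screen 10 to 20 clones for low background, which often gives fiftyfold or better. Keep them subconfluent and confirm that your best two or three still fuse. For primary myoblasts, which tolerate cloning poorly, make a fresh low-MOI pool instead.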